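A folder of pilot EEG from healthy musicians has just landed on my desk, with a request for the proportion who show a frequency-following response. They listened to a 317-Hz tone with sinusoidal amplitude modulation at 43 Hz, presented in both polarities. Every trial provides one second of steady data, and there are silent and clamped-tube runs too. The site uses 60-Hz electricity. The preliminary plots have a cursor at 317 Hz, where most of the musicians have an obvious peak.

These spectra come from neurons locking to a sound with three components: the 317-Hz carrier and sidebands at 274 and 360 Hz. In some healthy people a sideband stands out while the carrier stays buried, perhaps because neural generators partly cancel. Counting peaks under that cursor could therefore understate the proportion.

I have to give up 360 Hz, the sixth mains harmonic, so my targets for everyone are 274 and 317 Hz. I will subtract the two polarity averages and transform the full second unpadded. Then I will divide each target's power by the mean across 20 surrounding bins, avoiding hum and other response frequencies. Splitting 0.05 between two F(2, 40) tests sets the bar at 4.05. Clearing it at either frequency makes someone a responder, and I will note which. Anyone clearing neither gets a noise and trial-count review before I write "not detected."

There is little evidence on how many people this recovers, so I will tabulate both counts. Matched silent epochs will give me a false-positive estimate, and the clamped runs will show whether leakage could explain a peak.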